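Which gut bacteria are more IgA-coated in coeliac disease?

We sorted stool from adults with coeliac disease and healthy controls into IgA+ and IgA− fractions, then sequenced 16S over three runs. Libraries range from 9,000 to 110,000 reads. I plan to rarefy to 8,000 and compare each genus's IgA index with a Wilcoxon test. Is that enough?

Best answer: Go back to the raw read totals first. The depth gap between a person's two fractions can influence the index even after rarefying, creating or hiding a disease effect. Denoising may remove rare variants from the shallower library, though the mechanism and typical size are unsettled.

1. Calculate rel_depth = log2(raw IgA+ reads / raw IgA− reads) for each person, and plot it by diagnosis and run.
2. Rarefy, compute the index, and drop genera absent from at least 75% of samples in any run.
3. Use PERMANOVA on Euclidean distances to test rel_depth and run. Then test diagnosis after both, permuting within runs.
4. Replace the Wilcoxon tests with index ~ diagnosis + rel_depth + run + age + sex, controlling the false discovery rate.
5. Bootstrap the hits and check that their direction agrees across runs.

Report effects with and without rel_depth, and distrust those that disappear. Compare the imbalance with sorted cell counts too, since real coating differences could produce it. If patients and controls barely overlap in rel_depth, resequence or call the comparison confounded.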